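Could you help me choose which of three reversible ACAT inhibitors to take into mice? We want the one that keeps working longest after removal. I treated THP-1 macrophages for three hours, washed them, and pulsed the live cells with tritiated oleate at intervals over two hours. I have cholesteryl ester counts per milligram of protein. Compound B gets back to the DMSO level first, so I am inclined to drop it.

Keep B until you have measured recovery with substrate held constant. Blocking ACAT piles up cholesterol nearby, so partly inhibited cells can already match DMSO and later exceed it. Your ranking could reflect differences in that buildup, which dividing by protein cannot correct.

Repeat the washout in triplicate with identically washed controls, harvesting beforehand and at 15, 30, 60, 90 and 120 minutes. Lyse in 50 mM Tris, 1 mM EDTA, 1 M KCl and 2.5% CHAPS with protease inhibitors.

The decisive step is adding 10 µL lysate to 100 µL micelles containing excess cholesterol (1.8 mM cholesterol, 11.1 mM phosphatidylcholine and 9.3 mM taurocholate). After five minutes on ice, add about 10 nmol labeled oleoyl-CoA with albumin and shake for ten minutes at 37°C. Extract, isolate the ester by TLC, and express blank-corrected counts per milligram relative to time-matched DMSO.

Verify linearity, and confirm that each compound shows dose-dependent inhibition without washout, since dilution could make one look falsely short-lived. Then favor whichever keeps activity suppressed longest.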